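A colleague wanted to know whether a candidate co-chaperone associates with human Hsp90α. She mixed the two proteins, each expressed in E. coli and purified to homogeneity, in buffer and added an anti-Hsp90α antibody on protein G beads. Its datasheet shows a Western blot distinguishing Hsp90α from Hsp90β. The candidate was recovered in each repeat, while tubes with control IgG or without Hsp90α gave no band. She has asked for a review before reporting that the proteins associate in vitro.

Her conclusion is sound, and the ordinary controls are sufficient.

An antibody validated only by Western blot deserves caution when it is used to capture one member of a family from cells. It may recognize the folded form of a relative, whose partners are then credited to the intended bait. With a human cell lysate, she would need to probe the precipitate for Hsp90β and repeat the experiment in cells lacking Hsp90α.

Her tubes, however, contain two purified proteins made in bacteria. There is no Hsp90β to capture, so those additions would tell her nothing. She can complete the work in the usual way.

1. She should confirm that all tubes received the same amounts of candidate, antibody and beads, and were washed alike, so that the lanes can be compared.
2. She should run the input, the IgG control, the sample without Hsp90α and the complete reaction on one gel, stating what fraction of each was loaded.
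3. She should probe for Hsp90α to show that capture worked, and for the candidate to show that it came along. Antibody heavy and light chains must be distinguishable from the candidate's band.
4. She should compare the complete reaction with both negatives at the same unsaturated exposure. The IgG tube tests general sticking, and the tube without bait tests whether this particular antibody recovers the candidate by itself.
5. She should record protein concentrations, salt, temperature and any added nucleotide, because co-chaperone binding can depend on the conformation of Hsp90.
6. She should show a representative blot and give the number of independent repeats.

She can then report that the candidate associates with purified Hsp90α under these conditions. The experiment does not address whether it also binds Hsp90β or whether the complex forms in cells, and her proposed statement claims neither.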